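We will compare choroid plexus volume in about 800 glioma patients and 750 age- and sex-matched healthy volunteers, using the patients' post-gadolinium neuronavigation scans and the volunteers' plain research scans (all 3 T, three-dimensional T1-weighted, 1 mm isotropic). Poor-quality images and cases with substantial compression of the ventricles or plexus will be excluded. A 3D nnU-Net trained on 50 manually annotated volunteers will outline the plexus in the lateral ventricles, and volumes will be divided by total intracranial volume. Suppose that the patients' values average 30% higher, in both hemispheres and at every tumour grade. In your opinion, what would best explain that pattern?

The best explanation is a measurement difference caused by gadolinium. Every patient received contrast and no volunteer did, so this design cannot separate an effect of glioma from an effect of the scan.

The choroid plexus has fenestrated capillaries and enhances intensely. On plain T1 images, its thin fronds and edges blend with cerebrospinal fluid and are easily missed. After contrast, those partly filled voxels become bright, as do adjacent veins. For such a thin structure, a small boundary shift is enough: as a rough illustration, widening a cylinder's radius from 2 mm to 2.3 mm adds about 30% to its volume. The network has also learned only from unenhanced scans, so its accuracy in patients is unknown.

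The pattern fits this reading. A tumour effect might well vary with side or grade, whereas contrast reaches both plexuses in every patient. A systemic biological response remains possible, but these data would not establish one. Matching, excluding compressed ventricles and dividing by intracranial volume all leave the bias intact, and the large sample only estimates it more precisely.

Before running the comparison, segment pre- and post-contrast 3D scans from the same session in a few dozen patients to measure the offset. Then base the main analysis on comparable unenhanced scans in both groups, or use controls who received contrast with a network validated on enhanced images.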